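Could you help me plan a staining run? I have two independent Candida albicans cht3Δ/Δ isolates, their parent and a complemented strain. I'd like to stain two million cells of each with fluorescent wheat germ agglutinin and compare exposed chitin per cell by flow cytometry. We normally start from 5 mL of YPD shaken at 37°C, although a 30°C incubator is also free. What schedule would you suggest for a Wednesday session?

Each value in your data file will be the light from one object crossing the laser, however many cells it contains. Cht3 helps release daughters from mothers, and in YPD broth your null isolates will form chains at either temperature. With m cells per object, you would stain about m times as many cells as intended and record inflated signals. Sonication may not part them, and gating alone could select atypical cells.

Fortunately, the defect is conditional, and it seems to disappear on Winge agar at 30°C. Put all four strains through this schedule.

Beforehand, make plates with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).

On Monday at 6 pm, streak the strains and leave them at 30°C for 24 hours.

On Tuesday at 6 pm, restreak onto new Winge plates for 14 hours at 30°C. Also start one mutant in YPD broth as a control that should cluster.

On Wednesday at 8 am, scrape the plates, wash the cells and take them up in PBS. Above all, do not refresh them in broth. Don't swap in liquid Winge either, as it serves as a filament-inducing medium.

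Before counting, view a few hundred particles from each sample and work out m, the number of cell bodies over the number of particles. The basis for this method is narrow and qualitative, so this is your assurance. Expect mainly singles and budded pairs throughout the plate samples. That appearance doesn't mean your deletions failed, and YPD broth is the place to show their phenotype.

Then count, stain and acquire. Select singlets by forward scatter area versus width, repeat with side scatter, and confirm that all strains retain similar fractions. Should clusters remain, quantify individual cells by microscopy.

Finally, record medium and growth phase with the results. The mutant can truly bind more lectin during exponential growth in broth, and that difference may not carry over to plates.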